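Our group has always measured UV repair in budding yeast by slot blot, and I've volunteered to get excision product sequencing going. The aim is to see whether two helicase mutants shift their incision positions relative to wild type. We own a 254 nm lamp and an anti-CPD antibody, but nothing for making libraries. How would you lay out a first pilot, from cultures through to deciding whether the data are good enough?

I'd pilot XR-seq on wild type alone, with two biological replicates, a no-UV control and ideally an irradiated rad14 deletion. Follow the yeast protocol from Li, Adebali, Sancar and colleagues (2018), and add the mutants once it works.

You'll need adapters, ligase, indexed primers, IP beads, a library polymerase such as KAPA HiFi, and CPD photolyase with a 365 nm lamp. Source the photolyase first, as it's the hardest to get. If you can't, published variants use a translesion polymerase to bypass the dimer.

- Grow a few hundred millilitres per sample to an OD600 near 0.8. Irradiate a shallow, stirred suspension in water or PBS, since YPD absorbs UV. Start around 100 J/m², checked with a meter.
- Recover in warm medium for about 20 minutes, in darkness or under yellow light because yeast has its own photolyase. Confirm damage with your slot blot.
- Chill quickly, break the cells, isolate low molecular weight DNA and treat with RNase. Immunoprecipitate with anti-CPD, ligate adapters, immunoprecipitate again and photoreverse. Adapters with randomized ends and UMIs help with ligation bias and duplicate counting.
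- Test 12, 15 and 18 PCR cycles, then PAGE-purify generously, keeping inserts of roughly 15 to 40 nt. A tight cut could remove the shift you're looking for.
- Sequence about five million reads per library, trim adapters once and align end-to-end. KAPA HiFi can misprime on insert bases matching the 3′ adapter's start (TGG in the standard adapter), which trimming removes, shifting the apparent cut. If that triplet is enriched in the genome just past short reads' 3′ ends, drop reads followed by it at all lengths.

Good data should show products around 24 nt with a shorter degraded population, a sharp dipyrimidine peak near the 3′ end, and preferential repair of transcribed strands. Controls should yield little library. If everything is blank, take a synthetic oligo through ligation and PCR to separate library failure from poor recovery.

Go ahead if replicate lesion-to-end distances agree to well within a nucleotide on average. Then process three replicates per strain side by side, including an earlier time point. Degradation after excision can mimic moved incisions, so trust a shift most when it appears in the longest products at both times.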